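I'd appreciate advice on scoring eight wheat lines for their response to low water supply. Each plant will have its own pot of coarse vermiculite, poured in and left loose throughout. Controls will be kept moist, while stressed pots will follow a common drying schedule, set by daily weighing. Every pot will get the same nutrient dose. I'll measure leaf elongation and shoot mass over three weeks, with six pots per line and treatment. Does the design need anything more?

It needs no extra treatments. The thing I look for in a dry-down is whether the medium gets stronger as it loses water. Loamy sand does: modest drying in pots can raise its resistance to penetration around threefold, to a level that holds back even fully watered and fertilized wheat. In that soil you would measure resistance and be careful about blaming water. You are using vermiculite that stays loose, so a control for hardening would add nothing.

Your common schedule and equal nutrient doses deal with two other risks, namely that large plants dry their pots sooner and that dry pots get less nitrate. Keep both.

Lay the pots out in six randomized blocks, each containing every combination of line and treatment. Measure leaves at the same hour each day, and harvest block by block. Express each line's stressed growth as a fraction of its own control growth, with a confidence interval, and test whether the lines respond differently. Go ahead and use those fractions to rank sensitivity to water shortage.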